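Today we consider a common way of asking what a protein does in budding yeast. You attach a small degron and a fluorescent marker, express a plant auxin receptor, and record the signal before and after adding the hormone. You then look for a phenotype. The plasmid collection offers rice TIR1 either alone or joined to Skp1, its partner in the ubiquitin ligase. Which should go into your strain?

Choose plain TIR1 for speed, and choose Skp1-TIR1 to protect the starting protein level. You might predict the reverse, because tethering should help the ligase assemble and does improve depletion in fission yeast. In Saccharomyces cerevisiae, though, it can weaken degradation. At moderate expression, allow roughly twenty minutes for nuclear clearance with plain TIR1, and expect about a third to be missing before auxin. With the fusion, expect little prior loss but allow two hours or more. This default rests on limited reporter work, so check both receptors against your tagged, receptor-free strain.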